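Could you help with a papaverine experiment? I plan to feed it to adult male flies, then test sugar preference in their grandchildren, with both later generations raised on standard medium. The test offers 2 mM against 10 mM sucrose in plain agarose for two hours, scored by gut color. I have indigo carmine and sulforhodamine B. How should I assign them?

You are judging a treatment through a marker, so I first asked whether it could alter the marker itself, which would masquerade as changed behavior. Papaverine food does make indigo carmine less visible over time, hiding meals and exaggerating avoidance. That is why such food always gets the red dye.

But the compound has to be there to interfere, and yours is given two generations before the test. Neither test food contains any.

Use the ordinary dye swap, with sulforhodamine B at 0.5 mg/mL and indigo carmine at 0.25 mg/mL. Make the stronger sucrose red on half the plates and blue on the rest, and average preference for it over both arrangements.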